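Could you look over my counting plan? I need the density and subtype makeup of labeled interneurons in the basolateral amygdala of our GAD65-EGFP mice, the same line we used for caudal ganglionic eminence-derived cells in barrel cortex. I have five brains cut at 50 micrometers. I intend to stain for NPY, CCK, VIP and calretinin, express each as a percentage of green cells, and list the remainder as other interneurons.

Add an excitatory marker before you count. This line behaves differently in the amygdala, where you should expect around a third of green cells to be principal neurons. Your panel would silently file them under "other interneurons" and overstate labeled interneuron density by about half.

First, include CaMKII with your subtype stains in all five brains. My estimate is tentative and hangs on a single antibody, so ideally check with Slc17a7 and Gad1 in situ hybridization too.

Next, work out p for each mouse by dividing the green cells bearing the excitatory marker by all those you examined. To end up with 200 interneurons, score at least 200/(1 − p) green cells, starting with about 300.

Then sort every cell by its staining into confirmed interneuron, principal neuron or unresolved. Do not go by soma size, since CCK basket cells are large as well. Cells negative for everything may be staining failures, so leave them unresolved.

Finally, calculate density and subtype percentages from confirmed interneurons, list the other categories separately, and show how the answers move if the unresolved cells are inhibitory.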